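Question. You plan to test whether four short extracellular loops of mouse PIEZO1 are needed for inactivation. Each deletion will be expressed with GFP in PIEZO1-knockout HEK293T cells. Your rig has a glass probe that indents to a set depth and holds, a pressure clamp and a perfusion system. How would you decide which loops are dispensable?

Model answer. Both stimulators ask us to interpret a falling response to a supposedly constant input. Soft materials shed force under fixed deformation, so a response can fall simply because its input does.

Under a stationary probe, the cell relaxes and channels probably deactivate, hiding a failure to inactivate. An essential loop could then seem dispensable. Results differ between laboratories, so this needs checking for these constructs.

Because a badly impaired mutant can show wild-type poke decay, I would use cell-attached pressure clamp on all four. In high-potassium bath at −60 mV, I would apply 500 ms suction steps and average peak divided by final current at three near-saturating pressures. Patches also adapt, so I would measure availability by comparing −60 mmHg test peaks with and without 500 ms of conditioning at −20 mmHg. A loop is dispensable only if both measures match wild type.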